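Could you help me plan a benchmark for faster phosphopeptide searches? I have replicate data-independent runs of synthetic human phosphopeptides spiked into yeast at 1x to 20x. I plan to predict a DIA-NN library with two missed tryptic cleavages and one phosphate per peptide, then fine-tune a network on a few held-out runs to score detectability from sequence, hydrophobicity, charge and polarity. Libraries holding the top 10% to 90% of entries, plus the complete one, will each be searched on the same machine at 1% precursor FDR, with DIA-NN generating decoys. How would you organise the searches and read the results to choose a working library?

Trimming the library saves time and reduces competition from undetectable candidates, but eventually removes real peptides. Identifications should therefore hold steady or rise slightly before falling as the library shrinks.

Keep the fine-tuning runs out of the evaluation. Because they contain the same peptides as the test runs, the cutoff you choose will apply to this kind of sample. Filter the targets first, then let DIA-NN generate decoys for each library. Search the same files with all ten libraries, fixing the version, threads, mass tolerances and match-between-runs setting. Repeat the timings in shuffled order, and record prediction and training time separately.

Plot runtime, phosphopeptide identifications and correctly localized synthetic sites against library size. Use the known spike sequences to count wrong assignments, and compare replicate CVs and measured ratios with the expected dilution series. Look especially at 1x, where recovery is hardest.

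Choose the smallest library that matches the complete one, within replicate variation, for spike recovery, localization and quantitative accuracy. If it sits beside a steep drop, take the next size up.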